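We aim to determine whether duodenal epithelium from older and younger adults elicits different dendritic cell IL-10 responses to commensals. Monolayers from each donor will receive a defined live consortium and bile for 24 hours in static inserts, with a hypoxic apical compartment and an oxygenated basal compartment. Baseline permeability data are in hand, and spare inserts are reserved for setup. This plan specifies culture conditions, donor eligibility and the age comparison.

**Eligibility.** No donor or dose will be excluded because bile-only or bacteria-only wells are damaged. Either component can destroy hypoxic epithelium that remains intact with both. Requiring separate tolerance could discard usable donors or lower bile until overgrowth inflates IL-10.

**Dose selection.** With dendritic cells and final oxygen conditions in place, each donor will be tested at 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine), with and without the consortium. Every donor needs this check because evidence for mutual protection is limited.

A dose qualifies when combined wells match hypoxic wells lacking both components on live/dead staining and Lucifer Yellow permeability, within margins derived from replicates. Before recording a failure, we will verify inoculation by viability qPCR, since a missed inoculum leaves bile unopposed. We will adopt the dose nearest 4 mM that qualifies across donors, without any untested safety reduction. Donors failing at every dose will be reported.

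**Age comparison.** We will compare log IL-10 from combined wells between groups, treating donors as the independent units and reporting strain abundances alongside.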